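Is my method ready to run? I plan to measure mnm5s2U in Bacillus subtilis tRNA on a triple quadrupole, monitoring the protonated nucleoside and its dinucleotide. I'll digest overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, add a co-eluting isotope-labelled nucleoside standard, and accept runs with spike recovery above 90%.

Best answer: Most people would ask about ion suppression, but your labelled standard corrects for it.

I'd hold off because a reactive step feeds a detector that sees only what you list. Reagents can modify the very thing they release. Hydrochloric acid used to unmask certain brominated rings also swaps bromine for chlorine, probably by reversing the bromination, and proton NMR can miss it. Anything comparable in your digest would escape your transitions and make the tRNA look undermodified.

These enzymes can release mnm5s2U as an unidentified product 154 Da heavier, even when little dinucleotide survives. I can only suspect it in your system, so first acquire full scans and extract m/z 458.1 ± 0.2 at all retention times. Check isotopes, base fragments and an enzyme-only blank, and add a transition if it's confirmed. Then digest a known amount of an mnm5s2U oligonucleotide, because your spike never undergoes cleavage from RNA and cannot reveal that loss.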